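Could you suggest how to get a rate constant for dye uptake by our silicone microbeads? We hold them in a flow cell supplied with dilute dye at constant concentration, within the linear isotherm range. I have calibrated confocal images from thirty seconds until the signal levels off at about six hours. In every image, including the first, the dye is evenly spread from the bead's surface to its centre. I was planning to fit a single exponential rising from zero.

Your planned fit is appropriate. It overestimates the constant when diffusion layers developing inside a polymer produce a rapid early burst of uptake. Your beads, however, are uniform within thirty seconds and take hours to fill, so internal diffusion keeps pace with the arriving dye and no such layers build up.

Fit q = qe[1 − exp(−kt)] to loading q against time t by nonlinear least squares. Inspect the residuals as you normally would, and report the rate constant k and plateau qe with their uncertainties.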